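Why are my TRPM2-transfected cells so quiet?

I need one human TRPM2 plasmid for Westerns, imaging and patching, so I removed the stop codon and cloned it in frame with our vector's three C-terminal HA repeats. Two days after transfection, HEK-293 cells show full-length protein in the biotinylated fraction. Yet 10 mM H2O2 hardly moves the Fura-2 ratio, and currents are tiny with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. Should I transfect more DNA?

Put a stop codon immediately after the first HA repeat. Human TRPM2 with three copies on its C-terminus loses nearly all of its H2O2 response and much of its current, even under your strong stimulation. It still travels to the membrane at the expected size, which explains the reassuring Western. The likely trouble is interference with the NUDT9H gating domain, so more DNA would just make more impaired channels.

You can add the stop by mutagenesis, or reamplify the insert with a reverse primer encoding one HA and a stop ahead of the cloning site. Verify by sequencing that the leftover repeats are downstream of it.

Expect most function to return. The evidence for the rescue is limited, so run untagged and mock controls beside the new plasmid. Repeat the imaging, and compare peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose, holding pipette calcium constant.

Redo the biotinylation too, since detection with one epitope needs confirming. Fix a weak band through loading or antibody conditions. Keeping all three repeats behind a flexible linker is untested.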